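A pooled measurement can misdescribe its components whenever they behave differently.

Repeatedly depleting dendritic cells in inflamed mouse lungs may leave their overall count steady. Conventional subsets really do disappear, but inflammatory ones increase and are counted with them, so a successful treatment appears to have failed.

Similarly, averaging DNA packaging across a catalogue of unstable yeast transcripts produces a dip at their ends. It comes mainly from doubtful entries, possibly stable transcripts, and misrepresents the confirmed members. Both errors emerge only on splitting the pool.

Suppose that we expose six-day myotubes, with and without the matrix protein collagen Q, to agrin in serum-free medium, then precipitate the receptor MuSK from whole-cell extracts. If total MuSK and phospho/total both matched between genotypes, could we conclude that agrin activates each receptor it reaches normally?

Here too, a claim about one subset rests on a pool, whose makeup can conceal that subset's behaviour.

| Case | Pool | Subset of interest | What obscures it |
|---|---|---|---|
| Lung | All dendritic cells | Conventional cells | Inflammatory cells |
| Yeast | Catalogue | Confirmed entries | Doubtful entries |
| Myotube | All MuSK | Surface MuSK | Internal MuSK |

We could not. Losing collagen Q lowers surface MuSK without lowering the total, so an unchanged ratio would hide increased activation per accessible receptor.

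Reanalysis alone cannot recover the missing quantity. Surface-biotinylate unstimulated sister dishes, capture with streptavidin, and measure MuSK against transferrin receptor, checking that cytosolic proteins are absent. Divide relative phospho/total by relative surface MuSK within each replicate. Report overall phosphorylation, surface abundance and phosphorylation per surface receptor.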